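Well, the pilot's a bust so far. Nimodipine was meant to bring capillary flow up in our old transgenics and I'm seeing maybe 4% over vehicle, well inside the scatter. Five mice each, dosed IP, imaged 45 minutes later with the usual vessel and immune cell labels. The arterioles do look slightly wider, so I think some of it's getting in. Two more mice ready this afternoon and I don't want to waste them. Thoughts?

I'd make each mouse its own control this afternoon, since five per group can easily hide a modest effect. With dextran alone, take two baselines on 15 to 20 capillaries and a few arterioles, give vehicle and repeat, then give your usual nimodipine dose and revisit the same vessels at 15, 30 and 60 minutes. Record flux, diameter and stalls as well as speed, because a wider vessel can carry more blood without it moving faster. Placing an IP line first saves losing your field.

Check what's in your immune cell label too. If it's anti-Ly6G or Gr-1, leave it out until the flow measurements are done. Even a labelling dose of anti-Ly6G can raise flow in amyloid mice, probably by releasing stalled neutrophils, so if yours are an amyloid line it may have lifted both groups and left nimodipine less to fix. Evidence at these doses is mixed, but omitting it costs nothing.

The next suspect is blood pressure. Nimodipine can lower it enough to cancel the benefit of dilation, so use a tail cuff if you can. If arterioles widen but pressure falls and flow stays flat, halve the dose for the second mouse. Isoflurane also dilates vessels and eats into your headroom, so keep it light and steady, or image awake if they're already habituated.

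If neither diameter nor pressure changes, suspect delivery. Nimodipine is light-sensitive and poorly soluble, so make it fresh, wrap it in foil and check for precipitate. An early response that fades would mean 45 minutes was too late.

Two mice won't settle efficacy, but they can tell you which protocol to take forward. Compare their baselines with your earlier vehicle group, as lower flow and more stalls would hint at a label effect. You can check that later by measuring the same vessels before and after antibody or isotype, without nimodipine. If pressure holds and arterioles dilate but capillary flux still doesn't move, the drug may do little at this age. I'd then confirm with dextran alone that these mice have a deficit against wild types, and try younger animals or longer dosing.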